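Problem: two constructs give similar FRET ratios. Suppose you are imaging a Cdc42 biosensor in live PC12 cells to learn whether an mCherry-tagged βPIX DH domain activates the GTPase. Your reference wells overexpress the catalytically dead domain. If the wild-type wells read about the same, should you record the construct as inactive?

Both constructs may be activating. Dead βPIX DH elevates active Cdc42 in PC12 cells, likely by releasing resident exchange factors that myosin II restrains. Outcomes vary from lab to lab, so check yours. Transfect mCherry-only wells in parallel and image them at the same time with identical settings. A reproducible FRET difference from those wells means the dead domain is not inert. In matching dishes, immunoprecipitate endogenous βPIX with an antibody binding outside DH and compare myosin IIB per recovered βPIX. Judge both constructs against mCherry alone.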